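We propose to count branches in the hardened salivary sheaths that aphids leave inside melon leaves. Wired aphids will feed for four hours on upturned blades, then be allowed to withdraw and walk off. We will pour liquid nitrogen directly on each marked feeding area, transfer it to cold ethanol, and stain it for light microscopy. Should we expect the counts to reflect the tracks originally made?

Ice damage to fine membranes is the obvious objection, but you are counting whole sheath branches, which does not require preserved ultrastructure.

I also considered the stream landing on the very site whose arrangement you want to keep. Flow can strip away a marker, provided that it can reach something exposed and weakly held. A feeding aphid is just such a handle, and knocking it off tends to extract its stylets. That is why stylet localisation calls for hanging the insect below and pouring on the other face, with success in only a third to a half of attempts even so.

Your aphids, however, will already have left. The branches lie enclosed in tissue, with no insect attached for the nitrogen to drag away. The counts should reflect the original tracks, so pour directly on the marked area as proposed.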